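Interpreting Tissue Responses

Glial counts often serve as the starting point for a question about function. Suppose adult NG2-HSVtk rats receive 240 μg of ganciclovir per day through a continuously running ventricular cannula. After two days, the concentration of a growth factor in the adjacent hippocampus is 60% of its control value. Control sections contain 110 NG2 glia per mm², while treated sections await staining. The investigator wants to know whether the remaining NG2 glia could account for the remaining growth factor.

NG2 glia divide when their neighbors disappear. Thus, although fewer than 1% cycle at rest, sustained killing of dividing cells appears to pull almost the entire population into a vulnerable state. This regimen should eliminate roughly 85% within a day and upward of 99% within two.

Estimate the survivors before interpreting the protein. Control density multiplied by a surviving fraction below 0.01 gives at most about one cell per mm². Even if NG2 glia were normally the only source, each survivor would need over sixty times its usual output to sustain the measured level. Other cellular sources, or protein persisting from before treatment, are more plausible. Reasoning from resting turnover would wrongly suggest that enough glia remain to explain it.

Nor does the 40% decrease measure their normal contribution, because ablation also brings inflammation and substantial neuronal death.

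Depletion has been inconsistent across laboratories, and these kinetics should not be assumed far from the ventricle. Before drawing a conclusion, count NG2/Olig2 double-positive cells in the corresponding region on the infused side.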